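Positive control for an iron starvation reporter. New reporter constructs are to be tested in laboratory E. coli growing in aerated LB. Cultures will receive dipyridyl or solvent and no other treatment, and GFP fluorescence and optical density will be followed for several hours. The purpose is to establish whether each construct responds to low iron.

Use dipyridyl with the normal induction controls. It can mislead when used to test for radicals during another treatment: with membrane-active SM10, it increases radical probe signal, DNA breaks and death in aerobic E. coli. Such combinations behave differently in different laboratories and need checking individually. Here there is no second compound, and iron limitation is the intended effect.

1. Split an early exponential culture between solvent and a dipyridyl series, such as 100, 250 and 500 µM. A series allows for differences in the iron content of broth.
2. Treat a promoterless strain identically, so that you can subtract background fluorescence.
3. Divide corrected fluorescence by optical density, because iron limitation can slow growth.
4. Include a culture given dipyridyl and excess iron, since reversal ties the response to iron availability.
5. Repeat with three independent cultures to assess reproducibility.

Accept constructs that show reproducible, iron-reversible induction, and adopt the lowest dose that gives a clear response as the routine positive control.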